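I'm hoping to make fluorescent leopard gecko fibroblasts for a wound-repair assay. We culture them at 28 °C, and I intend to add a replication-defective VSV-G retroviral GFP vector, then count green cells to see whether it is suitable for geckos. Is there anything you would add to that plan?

A green-cell count reflects both delivery and survival, and infection temperature can affect each. Loggerhead turtle fibroblasts transduce poorly at their usual 26 °C and markedly better at 37 °C, so testing only at 28 °C could undersell your vector. Geckos need their own comparison.

At biosafety level 2, apply one batch and dose for 16 hours at 28, 30 and 37 °C, in triplicate, with vector-free controls. Change the medium and count live green cells after a week at 28 °C. Adopt the best warmer setting if it yields more and division resumes. Otherwise, keep 28 °C.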